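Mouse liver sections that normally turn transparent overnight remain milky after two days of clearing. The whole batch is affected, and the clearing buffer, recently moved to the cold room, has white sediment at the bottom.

The sediment is almost certainly SDS that has precipitated in the cold, assuming yours is a standard SDS clearing buffer. The liquid above it is short of detergent, so it leaves lipid and protein behind in the liver.

Warm the whole bottle at 37 °C for 30 to 60 minutes, swirling until completely clear. If you have already drawn off much of the liquid, make a fresh batch, since the remainder will be too concentrated. Rinse the sections in warm buffer, then clear overnight at your usual temperature in a sealed dish. If your protocol uses proteinase K, add it fresh, typically at 1:100 for gel-embedded MERFISH sections. The sections are probably recoverable, and obvious improvement by morning supports the diagnosis.

If they stay milky, check these in order:

- The proteinase K may have lost activity, or the incubator may be running cool. Try a new aliquot and put a thermometer beside the dishes.
- The buffer may have been made incorrectly. Sediment that persists when warm suggests potassium contamination or excess salt, so remake it from fresh stocks.
- This liver may be fattier or more heavily fixed than usual. If a section from a previously successful block clears alongside it, give the batch another two or three days with daily buffer changes. For MERFISH samples, up to 24 hours at 47 °C helps, followed by 37 °C to protect probe binding.

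Once they are transparent, wash thoroughly at room temperature before any cold step, because residual SDS can crystallize in the sample. Check signal on one section before committing the rest. If they never clear, cut new sections and, for gel-embedded RNA work, add the digestion step for resistant tissue before clearing.

Store the buffer at room temperature from now on, with the enzyme kept separately, and write "Do not refrigerate" on the bottle.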